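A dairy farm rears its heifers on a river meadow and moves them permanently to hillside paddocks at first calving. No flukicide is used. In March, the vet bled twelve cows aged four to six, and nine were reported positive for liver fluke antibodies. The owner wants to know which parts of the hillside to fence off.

Blaming the hillside could mean fencing safe ground. Consider how a positive arises. A heifer swallows fluke cysts on the meadow. Most of her flukes die within two years, but a few survivors can sustain antibodies. Her whole cohort shared that exposure, so many cows may stay positive for years without reinfection.

Both explanations therefore predict positives, and we need measurements on which they differ. Request numerical ELISA values for second-season heifers, first-lactation cows and the oldest cows before turnout, and add coproantigen tests or egg counts for the cows. Dwindling survivors should give modest antibodies that fall with age, and few eggs. Replenished burdens should give persistently high antibodies, strong coproantigen results and several shedders.

These patterns rest on limited field evidence, so check them by following seronegative cows on the hillside. Repeat serology at housing and faecal tests in winter. Seroconversion implicates the hillside if other exposures, including dry-period grazing, are excluded. If they stay negative, concentrate control on the heifers and recheck after unusually wet years.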